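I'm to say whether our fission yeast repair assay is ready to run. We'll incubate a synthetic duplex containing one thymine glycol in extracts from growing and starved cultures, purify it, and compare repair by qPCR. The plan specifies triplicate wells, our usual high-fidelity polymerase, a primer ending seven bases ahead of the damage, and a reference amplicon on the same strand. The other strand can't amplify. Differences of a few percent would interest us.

All the selectivity here comes from an enzyme failing to get past something. Such failure is seldom total, and in an amplification one successful passage is enough to create a template with no obstacle in it. That puts a floor under the measurement.

For thymine glycol with Taq and a set-back primer, the floor is around 6%. It arises in the PCR tube, so using yeast shouldn't remove it, though I don't know its height with our enzyme and sequence. I suspect that we'd credit inactive extracts with repair and struggle to see the effect of starvation.

So it isn't ready. I want a primer that lies across the lesion, with A opposite it and just one more base at the 3′ end. With non-proofreading Taq, this can hold damaged DNA back five to six cycles, more than stopping before or on the lesion does. The last pair may be too distorted to extend easily, but that explanation is untested.

The high-fidelity enzyme must go too, since proofreading would leave me about one cycle. I'll order four primers, ending at −1, 0, +1 and +2, and run them with Taq on pure damaged and undamaged duplex. I'll take the best separation with efficient control amplification, and approve the plan if known mixtures a few percent apart can be distinguished.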